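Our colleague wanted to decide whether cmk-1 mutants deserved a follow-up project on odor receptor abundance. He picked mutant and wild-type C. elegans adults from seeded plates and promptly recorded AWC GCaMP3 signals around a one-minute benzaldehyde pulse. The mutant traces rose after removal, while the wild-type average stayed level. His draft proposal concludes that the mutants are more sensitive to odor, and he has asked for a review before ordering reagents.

Comparing genotypes straight from their plates assumes that fed wild type gives a usable reference response. However, feeding can turn that response off altogether. Animals lacking CMK-1 can respond whether fed or starved, so the difference may reflect lost control by feeding state, and the receptor project could be chasing the wrong explanation.

He should postpone the order and establish a wild-type response first. Separate groups held off food for 0, 15, 30, 60 and 120 minutes will identify the shortest dependable interval. This local check matters because evidence across laboratories is mixed.

Next, he should image both genotypes fed and starved in the same session, with at least ten animals per condition. Time off food, including time in the chip, must match between genotypes. He should calculate ΔF/F₀ = (F − F₀)/F₀ from a fixed baseline and compare individual removal peaks with buffer-only switches.

If wild type responds only after deprivation while the mutants respond in both states, the proposal should address how feeding regulates AWC.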